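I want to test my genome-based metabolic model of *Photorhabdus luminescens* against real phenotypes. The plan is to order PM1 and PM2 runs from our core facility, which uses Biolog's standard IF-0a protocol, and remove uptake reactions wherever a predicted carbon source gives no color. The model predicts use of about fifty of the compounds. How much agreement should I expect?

*Photorhabdus* grows and respires poorly in IF-0a, so I should expect weak plates and poor agreement even if my model is right. I could end up deleting real reactions. The fluid may inhibit the cells or lack something they need. I'll ask for IF-0a beside ammonium-free modified M9 at 28°C, matching dye, cell density, 20 mM mannose and 0.05% Casamino Acids, with mannose-free blanks. My first remedy will be the complete M9 recipe, piloting that Casamino Acids level. I'll keep repeatable positives and delete nothing on an IF-0a negative.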